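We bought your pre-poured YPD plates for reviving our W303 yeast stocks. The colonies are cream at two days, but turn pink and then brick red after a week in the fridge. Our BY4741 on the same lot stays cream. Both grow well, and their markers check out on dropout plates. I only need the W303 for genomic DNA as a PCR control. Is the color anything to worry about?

No, the color is normal for W303, and your cells are fine for genomic DNA. Standard W303 carries the ade2-1 mutation, which blocks adenine synthesis. Once the colonies have used up the limited adenine in YPD, an intermediate in that pathway accumulates and forms a red pigment in the vacuole, so they start out cream and darken with age, even in the fridge. BY4741 has a working ADE2 gene, which is why it stays cream on the same plates.

Pick a well-isolated colony into 5 mL of YPD, shake it overnight at 30°C, and extract as usual. A pink pellet is fine, and about 10 ng of purified DNA per PCR is plenty. Freeze the DNA in small aliquots at -20°C, and one prep should last you years.

If you would prefer cream cells, add adenine sulfate to the medium at about 40 to 80 mg/L. Should the plate be more than a month old when you get to it, restreak from the frozen stock for a more reliable overnight.

Do check your expected band if the control primers target a marker gene. W303 carries small mutations in URA3, LEU2 and HIS3, so these give essentially wild-type product sizes, whereas the deletions in BY4741 can give a shorter product or none.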